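A marmoset breeder might reasonably take fluorescent sperm as proof that a male carries a fluorescent transgene. Yet the brother of a carrier can have glowing sperm with no detectable transgene. Littermates swap blood stem cells before birth, and the sibling's immune cells possibly pass on the protein. More generally, fluorescence says nothing about when or how it was acquired.

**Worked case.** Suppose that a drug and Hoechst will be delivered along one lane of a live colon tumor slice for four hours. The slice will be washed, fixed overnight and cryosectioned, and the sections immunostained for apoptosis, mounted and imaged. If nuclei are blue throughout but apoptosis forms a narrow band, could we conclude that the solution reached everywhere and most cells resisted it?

That conclusion dates the label to the treatment, although a mobile label can be picked up afterward. The lane resembles the carrier sibling, and distant nuclei may, like the sperm, have their glow secondhand. Delivery would be overestimated, and unexposed cells called resistant.

The mechanisms need not match. In tumor slices, Hoechst can stay confined through fixation and sectioning, then spread to every nucleus when sections are wetted, probably because leftover dye meets permeable cells. The mounted image therefore cannot establish resistance.

Instead, air-dry sections in the dark and image them before any buffer or mountant touches them. For a slide already stained, use an adjacent dry section. Align the apoptosis image to the dry one by edges and holes, and judge the response against the dye pattern recorded there.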